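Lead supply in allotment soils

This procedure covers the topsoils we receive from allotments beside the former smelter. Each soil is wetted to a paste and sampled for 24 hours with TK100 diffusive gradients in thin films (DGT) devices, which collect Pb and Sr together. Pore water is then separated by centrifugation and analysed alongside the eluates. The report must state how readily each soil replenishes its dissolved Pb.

1. Deploy Chelex devices under identical conditions, because TK100 releases protons that apparently free sorbed Pb and imitate resupply.
2. For each resin, divide the DGT concentration by the pore water concentration to obtain the resupply ratio R. TK100 can read roughly three to ten times higher, with the greatest excess likely in weakly buffered soil.
3. Report resupply from Chelex. The excess varies between soils, so no fixed factor corrects it.
4. Keep TK100 for Sr, which Chelex retains poorly, and for isotope ratios, checking agreement between resins where Pb sources are mixed.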